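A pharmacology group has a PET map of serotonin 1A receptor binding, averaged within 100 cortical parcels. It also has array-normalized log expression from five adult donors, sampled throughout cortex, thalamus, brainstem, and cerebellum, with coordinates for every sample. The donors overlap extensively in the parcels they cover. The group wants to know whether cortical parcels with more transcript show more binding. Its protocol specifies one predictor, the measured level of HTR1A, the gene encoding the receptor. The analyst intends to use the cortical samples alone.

The right analysis follows from how each measurement arises.

1. An array signal is roughly the local transcript abundance multiplied by a donor factor and by noise. Taking logs for sample i, from parcel p and donor d, gives eᵢ = mₚ + a(d) + εᵢ. The quantity wanted is the parcel level, mₚ.

2. Ask whether other structures help define that quantity. They can when the predictor is a gradient whose gene weights must be learned by partial least squares (PLS) of expression X against coordinates Y. PLS works from their covariance, which splits into two terms: Cov(X, Y) = average covariance within structures + covariance of the structure means. Keeping only cortex removes the second term, which can help reveal axes spanning the brain. For that task, one fits on the whole brain and selects cortex afterward, checking against a cortex-only fit because evidence for the benefit is limited.

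3. Here the protocol names a single gene. Its weight is one, and every other gene's weight is zero, whichever samples are included. No direction is being learned, so contrasts between structures have no axis to improve. The analyst can select cortex at the outset.

4. Assign the cortical samples to parcels and fit the model in step 1 by least squares, constraining the donor offsets to sum to zero. Overlapping coverage allows donor offsets to be separated from parcel levels. Omit parcels without samples.

5. If binding B scales approximately as a power of transcript abundance, then log Bₚ = b₀ + b₁mₚ + error. Fit this across parcels, inspect the residuals, and report the slope and correlation.

6. Neighboring parcels resemble each other, so an ordinary significance test is too generous. Rotate one map repeatedly on the spherical cortical surface and compare the observed correlation with the rotated ones.

7. Repeat with each donor omitted to see whether one brain drives the association.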